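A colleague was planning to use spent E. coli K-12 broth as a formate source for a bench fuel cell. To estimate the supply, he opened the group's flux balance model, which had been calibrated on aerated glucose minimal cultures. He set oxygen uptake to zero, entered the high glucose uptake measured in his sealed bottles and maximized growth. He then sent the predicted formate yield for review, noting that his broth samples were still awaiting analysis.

The calculation needs its aerobic ATP maintenance replaced. That total is about 70 mmol/gDW/h during fast aerobic growth, whereas the anaerobic total stays near 20 across growth rates. Retaining the old parameters diverts too much simulated glucose from cells into fermentation products.

Rerun with growth-associated maintenance near zero and non-growth-associated maintenance near 20, preserving ATP used as a building block. Vary both to show sensitivity, and distrust these starting values at low uptake. Evidence from different groups is mixed, so compare predicted formate, acetate and ethanol with the broth samples.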